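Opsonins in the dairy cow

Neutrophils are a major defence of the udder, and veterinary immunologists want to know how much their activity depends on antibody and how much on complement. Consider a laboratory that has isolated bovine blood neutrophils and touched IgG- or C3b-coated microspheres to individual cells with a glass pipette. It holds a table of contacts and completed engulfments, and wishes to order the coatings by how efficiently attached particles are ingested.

Each entry in such a table comes from an encounter that the operator arranged, choosing the cell, holding it and maintaining contact. This procedure can flatter a weak opsonin. C3b and IgG may appear equivalent even though, in suspension, bound C3b beads enter less often. The ranking must therefore come from freely mixed samples, with pipettes reserved for pull-in speed and cortical tension.

First, link an Atto647-bearing oligonucleotide covalently to the microspheres, optionally adding FITC to follow total association. Apply the opsonins at equal densities and leave one batch unopsonized. Shake about ten particles per cell in serum-free medium at 37°C. Begin with 10–25 minutes, and adjust the coating so that uptake remains below saturation.

Next, transfer the samples to ice and divide them. Treat one portion with buffer and the other with the complementary strand carrying BlackBerry Quencher, at a final 1 µM. Only external particles are dimmed. After ten minutes on ice, fix both and acquire cells and free particles together by flow cytometry, in separate gates. Then calculate:

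Internalized fraction = (Q/U − r)/(1 − r)

Here Q and U are the background-subtracted mean Atto647 intensities of all neutrophils with and without quencher, and r is the same ratio for free particles, ideally almost zero. The formula assumes that ingestion does not alter brightness. Compare coatings within each cow. The percentage of fluorescent cells is unsuitable because a single ingested particle keeps a cell positive.

Finally, inspect particle location confocally. Also allow cells 30 minutes on density-matched coverslips, counting adherent and spreading cells separately, preferably by reflection interference contrast microscopy.

The bovine ranking needs measuring in its own right, and it may not extend to bacteria, which are readily ingested when coated with C3b. Why the assays disagree is unsettled, and no general factor converts between them. Any direct comparison requires the same particle size, temperature, antibody source and isolation procedure.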